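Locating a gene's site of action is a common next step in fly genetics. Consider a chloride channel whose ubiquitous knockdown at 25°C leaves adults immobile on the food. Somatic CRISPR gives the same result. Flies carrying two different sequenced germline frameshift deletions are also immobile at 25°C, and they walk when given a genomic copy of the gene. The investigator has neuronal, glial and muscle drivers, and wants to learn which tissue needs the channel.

A hasty verdict of "requirement unconfirmed" would misjudge this case and waste months. That verdict is appropriate when a generic defect rests only on RNAi and somatic CRISPR, since each can sicken flies for its own unrelated reasons. Here the trans-heterozygous nulls share the defect at the same temperature, and restoring the gene corrects it. The requirement is established. Running the reagents in the null background is useful when nulls look normal, and there is no such discrepancy to explain. Tissue mapping can proceed in the usual way.

1. Cross the hairpin to each of the three drivers at 25°C. Set up driver-only and hairpin-only controls in parallel, and include the nulls as a reference for complete loss of function.

2. Use several independent vials per cross, with similar larval densities. Invert them before eclosion so that weak adults can be recovered and counted.

3. Count every genotype and compare the totals with Mendelian expectations. Record failure to emerge separately from failure to move.

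4. Test adults of matched age and sex, with the scorer blind to genotype. Tap each group down and record the fraction that climbs past a fixed mark in a fixed time. Compare each knockdown with both controls, treating the vial as the replicate.

5. Repeat any positive result with Cas9 and the guides under the same driver. Interpret negative results cautiously, because a driver may act too weakly or too late.

6. Express the channel's cDNA in the candidate tissue of null flies. Restored walking shows that expression there is sufficient.

If neuronal knockdown impairs climbing and neuronal expression rescues the nulls, the investigator can conclude that the channel acts in neurons to support movement. If no single tissue gives full rescue, combinations of drivers should be tested next.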